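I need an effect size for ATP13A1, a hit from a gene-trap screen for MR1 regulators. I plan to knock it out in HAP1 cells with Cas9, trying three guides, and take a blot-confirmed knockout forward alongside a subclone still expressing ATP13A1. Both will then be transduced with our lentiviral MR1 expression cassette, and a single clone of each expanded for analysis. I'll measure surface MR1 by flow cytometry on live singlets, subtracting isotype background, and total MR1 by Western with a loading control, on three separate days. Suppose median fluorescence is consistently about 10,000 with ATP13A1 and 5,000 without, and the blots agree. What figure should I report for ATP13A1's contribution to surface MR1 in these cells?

Let's list what separates our two final clones. One lacks ATP13A1, but each also carries its own lentiviral integrations, because we transduced after making the knockout and then picked single cells. Dividing 5,000 by 10,000 assumes that the cassette's output cancels between them.

We have no reason to expect that. One copy versus two could supply the entire twofold difference, and integration position alone commonly shifts expression severalfold. This uncertainty is as large as our effect and could run either way. Three days of measurements revisit the same integrations, while the Western would agree whether MR1 was less stable or simply less transcribed. Isotype subtraction and loading controls correct neither problem. The screen makes a contribution plausible, but cannot tell us its size here.

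We can report that this knockout clone has 50% less surface MR1 than this control clone, but we cannot yet give a figure for ATP13A1's contribution. To obtain one, we should establish a single MR1-expressing clone first and knock out ATP13A1 in it with the three guides, comparing several knockouts with matched controls. Alternatively, we can restore ATP13A1 at near-normal levels in the existing knockout and compare it with empty vector, without recloning. Either approach holds the MR1 integrations constant.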